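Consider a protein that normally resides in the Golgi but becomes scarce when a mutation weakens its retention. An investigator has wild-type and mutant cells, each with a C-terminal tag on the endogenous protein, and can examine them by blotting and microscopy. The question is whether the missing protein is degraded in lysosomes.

The usual first move is to add bafilomycin A1 and stain. Prolonged treatment, however, can leave such a protein in the Golgi, obscuring its normal destination. So far, this rests on qualitative GNPTαβ staining in one LYSET-knockout line.

Instead, search untreated cells and isolated lysosomes for the protein and its tagged fragments. Weak lysosomal signal cannot rule out delivery, because digestion removes what arrives. Therefore, also isolate and stain after 24 hours with E64d, leupeptin and pepstatin A. If mutant lysosomes contain more protein or fragments than wild type under either condition, conclude that delivery occurs.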